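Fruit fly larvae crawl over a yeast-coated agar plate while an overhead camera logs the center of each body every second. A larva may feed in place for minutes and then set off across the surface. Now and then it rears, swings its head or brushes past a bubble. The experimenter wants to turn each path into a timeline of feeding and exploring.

Persistent behaviors observed through noisy movement suggest a hidden Markov model. Constant scatter would justify Gaussian emissions, but rearing and tracking slips make some frames far noisier than others. Between equal-variance Gaussians, the log likelihood ratio grows linearly with the observation, so a large enough outlier defeats any switching penalty, even on a log scale.

Let each frame's precision instead be gamma distributed. Integrating it out gives Student's t:

P(x) ∝ |S|^(−1/2)(1+q/ν)^(−(ν+d)/2).

Here d counts features, q = (x−μ)ᵀS⁻¹(x−μ), S = C(ν−2)/ν and ν = 5. With covariance C shared, the ratio between states is bounded and approaches one for extreme observations. A sufficiently small fixed switching probability, Δt/τ, therefore requires several agreeing frames.

Heading becomes noise as displacement shrinks, so replace turning angle with a Bernoulli flag for v₁·v₂ < 0. Let x contain asinh(value/noise) of speed and acceleration, |v₂−v₁|/Δt, adding the velocities at reversals.

Iterate forward-backward and weighted moments, then release the constraints for one pass. Suitability for larvae needs checking, so vary τ and confirm that shuffling frames removes most switches.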